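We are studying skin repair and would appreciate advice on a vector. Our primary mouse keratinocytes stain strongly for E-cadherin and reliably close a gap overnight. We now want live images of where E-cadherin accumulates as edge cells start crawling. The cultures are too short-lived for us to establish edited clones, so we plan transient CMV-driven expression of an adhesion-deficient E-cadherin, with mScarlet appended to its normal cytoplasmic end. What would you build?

I would make two deletions, removing EC2–EC4 and exchanging the cytoplasmic tail for mScarlet. Leave everything else, including the short charged stretch inside the membrane.

Your proposed fusion could compete with working E-cadherin for catenins and disrupt the very crawling you want to observe. A tailless version should instead ride alongside the native molecules and mark their position.

That behavior is known from Cadherin-2 in neurons, so test it in keratinocytes. Confirm association and overlap with tagged intact E-cadherin, and make sure the most fluorescent edge cells keep pace with untransfected ones.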